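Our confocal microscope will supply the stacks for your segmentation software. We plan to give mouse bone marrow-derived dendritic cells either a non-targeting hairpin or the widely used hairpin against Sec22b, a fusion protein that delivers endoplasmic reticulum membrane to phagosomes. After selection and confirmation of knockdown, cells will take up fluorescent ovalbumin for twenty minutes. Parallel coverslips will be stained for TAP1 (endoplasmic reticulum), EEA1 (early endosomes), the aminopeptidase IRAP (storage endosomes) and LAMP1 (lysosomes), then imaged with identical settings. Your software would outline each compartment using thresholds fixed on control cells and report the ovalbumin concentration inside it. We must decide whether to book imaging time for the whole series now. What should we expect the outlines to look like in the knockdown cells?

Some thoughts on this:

Each outline will simply enclose the voxels where an antibody signal exceeds a fixed value. Ovalbumin intensity within it represents a compartment's concentration only if the marker remains equally bright, and on the same organelle, after knockdown. Identical microscope settings cannot guarantee that.

Sec22b does more than supply phagosomes. It is a SNARE in routine traffic between the endoplasmic reticulum and Golgi, and the cells will have been short of it for days by the end of selection. LAMP1 and IRAP are membrane proteins that must travel this route, so their compartments could become dimmer or redistributed. TAP1 stays largely in the reticulum, but that network may swell or reorganise when export slows. EEA1 is recruited from the cytosol and should be less directly affected, though it still depends on normal endosomal membranes. The hairpin may also have off-target effects, which confirming knockdown does not exclude.

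A modest change would be enough to matter. If a vesicle peaks at one and a half times the threshold, a forty percent loss of staining puts it at nine tenths, and it disappears from the segmentation. Brighter vesicles shrink to their cores, while continuous networks break into islands. We would then be comparing ovalbumin in a selected remnant with ovalbumin in the whole control compartment, and could mistake that for altered routing.

Other worries seem smaller. Transduction and selection can mature dendritic cells, but the non-targeting hairpin shares those steps. Optical blur mixes neighbouring compartments, yet does so similarly in both groups as long as their structure is preserved.

We should expect a substantial risk of shrunken, fragmented or missing outlines in knockdown cells, possibly across several markers. We are fairly confident about the vulnerability, and less so about its size or direction for each stain. Before booking the whole series, let us run one short session with all four markers in both groups, and check whether the control thresholds still trace recognisable compartments in the raw images.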